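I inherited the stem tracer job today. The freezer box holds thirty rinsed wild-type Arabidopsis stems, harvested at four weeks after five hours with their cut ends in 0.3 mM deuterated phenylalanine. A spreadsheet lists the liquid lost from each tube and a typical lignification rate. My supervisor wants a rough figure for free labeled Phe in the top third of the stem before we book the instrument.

I should quote roughly 3 nmol/g and prepare to measure well below that. The first 2 cm will probably hold several tens of nmol/g, and I expect a twenty- to thirtyfold drop beyond it.

Why am I leaving the spreadsheet aside? Volume times concentration tells me what went in, but I cannot subtract consumption reliably. That lignification rate describes unfed tissue, and a base given extra Phe seems to make lignin faster. If I called everything left over free Phe, I could be a hundred times too high. Transpiration will carry water to the top, but the Phe must first get past that hungry base. Even a flat native Phe profile would not reassure me.

I will cut a few frozen stems into consecutive 2 cm pieces, keeping leaves and flowers apart, and measure labeled and unlabeled pools. My standards will cover 0.2–100 nmol/g, recentered on a twentieth of whatever the base contains. The sink explanation is an inference, and my rule of thumb is for six hours, so the figure stays provisional until then.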